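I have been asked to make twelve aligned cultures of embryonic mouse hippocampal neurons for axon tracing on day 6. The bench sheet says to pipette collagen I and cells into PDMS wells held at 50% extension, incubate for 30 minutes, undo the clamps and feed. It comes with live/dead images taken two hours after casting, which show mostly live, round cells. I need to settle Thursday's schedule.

I should undo the clamps after about five minutes at room temperature, and only afterwards give the gels their 30 minutes at 37 °C. As written, the sheet compresses a finished network, and I would expect few neurons to remain by day 3.

My instinct was that cells without processes would have little to damage, but being round does not protect them. Nor do the images reassure me, because the loss comes later. Solid collagen probably passes harmful stress to the cells, though that mechanism is unproven. While the mixture is partly liquid, the same strain orients the young fibrils and spares the neurons.

I can also drop to 35%, since alignment gains little beyond 30%. That cannot replace the earlier release, because I do not know whether a smaller strain is safe in set gel.

Before Thursday I will image labelled collagen from our bottle to find the shortest hold that aligns it. I will cast spare gels, including unstretched ones, for live/dead staining and a metabolic assay on day 3.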